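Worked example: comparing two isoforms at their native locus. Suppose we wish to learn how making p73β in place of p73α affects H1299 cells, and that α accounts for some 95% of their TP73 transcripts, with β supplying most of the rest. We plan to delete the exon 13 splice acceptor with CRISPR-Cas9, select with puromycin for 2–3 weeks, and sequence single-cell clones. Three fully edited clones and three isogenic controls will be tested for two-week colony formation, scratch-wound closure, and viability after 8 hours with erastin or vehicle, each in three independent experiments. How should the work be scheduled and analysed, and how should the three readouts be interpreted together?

Following the transcripts through the edit, skipping exon 13 converts α to β, whose stop codon lies in the final exon and so escapes nonsense-mediated decay. The same edit converts γ to ε and ζ to δ. However, α and β already account for nearly all transcripts, so these products should total a percent or two at most. They would need extraordinary potency to rival a roughly twentyfold rise in β, itself a strong transactivator.

Transcripts could instead use a cryptic acceptor or retain the intron, which genomic sequencing would miss. Skipping is the likeliest outcome because this splice already occurs naturally, and RT-PCR across exons 10–14 with an immunoblot will confirm it.

Cloning could also favour cells that tolerate β by lowering its expression. That would tend to understate the effects, and the same immunoblot would reveal substantial loss.

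The plan can proceed. Allow roughly 2–3 weeks for selection, 3–4 for cloning and validation, and 4–6 for assays on early, matched passages. Average the experiments within each clone and compare three clones with three, or use a mixed model with clone as a random effect. Express colonies per cell seeded, measure scratch closure within about 24 hours, and normalise erastin viability to each clone's vehicle wells at matched density.

Fewer or smaller colonies would indicate growth suppression. Slower closure would indicate reduced migration if proliferation over that interval cannot explain it. Lower viability after erastin, rescued by ferrostatin-1, would indicate greater ferroptosis sensitivity, without proving that ferroptosis caused the colony deficit. Consistent changes can be attributed to replacing α with β, which includes both losing α and gaining β.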